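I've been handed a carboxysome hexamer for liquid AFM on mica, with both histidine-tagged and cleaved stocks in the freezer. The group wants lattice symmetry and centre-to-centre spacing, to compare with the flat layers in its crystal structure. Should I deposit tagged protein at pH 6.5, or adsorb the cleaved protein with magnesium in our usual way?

A weakly connected sheet on a rigid surface may take on that surface's shape. With shell proteins, direct adhesion probably flattens patches that a flexible tag would allow to curve. That misleads anyone who reads the image as the sheet's preferred three-dimensional form.

My measurements, though, are of packing within a flat layer, for which direct adsorption works well. Curved patches might even be too poorly resolved for me to locate individual subunits.

I'll take the cleaved stock, add 5 mM magnesium, and raise the loading until broad sheets form. Then I'll scan well-ordered areas and read the symmetry and spacing from their Fourier transforms.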